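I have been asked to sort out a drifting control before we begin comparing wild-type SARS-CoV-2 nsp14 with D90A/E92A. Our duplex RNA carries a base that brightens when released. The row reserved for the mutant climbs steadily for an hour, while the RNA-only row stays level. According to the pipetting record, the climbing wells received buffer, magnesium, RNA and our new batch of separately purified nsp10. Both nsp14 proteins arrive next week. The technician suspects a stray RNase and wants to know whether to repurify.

With D90A/E92A and nsp10 together, I would hesitate to blame contamination. Labs disagree about whether that pair retains activity, so I would assay each subunit alone and then the mixture. These wells contain no nsp14, however, and nsp10 is not a nuclease. Since the RNA alone is stable, contamination of the nsp10 batch is the sensible reading. I will have it repurified and confirm that it tracks the blank for a full hour. When the mutant arrives, I will measure its activity under our own conditions.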